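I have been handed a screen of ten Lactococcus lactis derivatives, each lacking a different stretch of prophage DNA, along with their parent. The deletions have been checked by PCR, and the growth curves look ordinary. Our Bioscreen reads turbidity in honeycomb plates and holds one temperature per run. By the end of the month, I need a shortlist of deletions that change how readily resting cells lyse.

Most people would screen everything in Triton X-100 at 30 °C and examine only the hits more closely. That gives fast curves, but detergent permeabilizes every strain's membrane. A deletion acting through the membrane could look parental, and I would discard it for good. Merely leaving out Triton might give me eleven almost flat lines. I need plain buffer at 37 °C in the first pass, since warmth can raise lysis without detergent.

I will therefore cross the two temperatures with the presence and absence of 0.05% Triton. Eleven strains, three independent cultures and two buffers take 66 wells per temperature, leaving room for blanks. The 37 °C plate gets the Bioscreen. Its 30 °C twin needs a borrowed reader or a separate run with fresh cultures, including the parent. If time gets tight, heat-killed controls go first and the 37 °C pair stays.

I will harvest at an OD600 of about 0.6, spinning at 5,000 × g for 15 minutes at 4 °C. After one wash in 50 mM potassium phosphate, pH 7.0, I will resuspend in that buffer to about 0.7 and split each suspension. The instrument will shake and read every 15 minutes, for longer than scheduled if the curves have hardly moved.

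From blank-corrected values, percentage lysis is 100 × (1 − ODt/OD0), with OD0 being each well's first reading. Each derivative gets compared with the parent in the same condition and run. I will shortlist gaps in either direction that stand out from culture variation and recur on another day. A condition where nothing lyses cannot clear any deletion.

Hits that vanish in Triton would suggest a membrane change, while those that persist would point toward hydrolases or the wall. That reasoning rests on a single strain family, so I will hold it loosely. I will also restore each shortlisted segment before assigning it a role.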